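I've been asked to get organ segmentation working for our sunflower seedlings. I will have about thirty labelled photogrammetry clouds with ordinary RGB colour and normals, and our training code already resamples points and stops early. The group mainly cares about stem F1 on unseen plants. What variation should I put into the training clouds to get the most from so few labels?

Mimicking scanner noise is the obvious first move. But in small young-tomato datasets with many colour channels and normals, light jitter barely helps, while an unrealistic 4-11% of plant height clearly improves stem F1. For my sunflower pipeline, that is a candidate whose gain I can't assume. Keeping resampling and early stopping, I'll scale heights to one and compare independent Gaussian jitter on training coordinates at σ = 0, 0.01 and 0.08 across several seeds. If 0.08 wins on validation by more than the seed spread, I'll refine it and confirm on untouched plants. Otherwise I'll try 0.02-0.04 before settling for light jitter.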